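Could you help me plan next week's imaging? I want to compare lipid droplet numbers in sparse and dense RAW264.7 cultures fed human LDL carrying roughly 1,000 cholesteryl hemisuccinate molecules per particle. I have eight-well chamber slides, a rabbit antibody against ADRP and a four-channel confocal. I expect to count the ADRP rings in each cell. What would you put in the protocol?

Use two of your spare channels for LAMP-2 and Bodipy. With that LDL, ADRP makes persuasive rings, yet the cells accumulate large deposits inside endolysosomes, which probably hold most of the stored lipid. You could overcount droplets at either density. Labs do not all see the same thing, so treat the triple stain as a check on your own cells.

Load for 48 hours at 350 µg LDL protein/ml with serum present, and watch viability because hemisuccinate is toxic. At both densities, include native LDL as a baseline and acetylated LDL as a source of true droplets.

Confirm that one permeabilization preserves all three signals, and use it throughout. Then run line profiles through single slices, looking for LAMP-2 flanking a Bodipy core, which marks an endolysosome. If ADRP shares those rings, you cannot rely on it alone.

I would start by trying a LAMP-2 threshold that keeps the acetylated-LDL droplets negative. Give each class as a fraction of cellular Bodipy volume, with double-positive and unresolved objects listed separately. Compare your densities using only the ADRP-positive, LAMP-2-negative count.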